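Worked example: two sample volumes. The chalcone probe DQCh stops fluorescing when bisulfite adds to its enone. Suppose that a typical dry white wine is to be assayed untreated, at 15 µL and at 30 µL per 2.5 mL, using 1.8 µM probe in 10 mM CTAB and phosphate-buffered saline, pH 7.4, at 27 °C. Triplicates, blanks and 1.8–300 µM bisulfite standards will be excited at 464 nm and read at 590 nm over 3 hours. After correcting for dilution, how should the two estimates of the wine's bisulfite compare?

Doubling the volume should double the bisulfite in the cuvette and leave the corrected estimate unchanged. The dilutions are about 167-fold and 83-fold. A typical white wine holds roughly 0.5–2 mM sulfite, counting reversibly bound forms, which gives about 3–12 µM and 6–24 µM, both within the standards.

Could other nucleophiles attack the enone and distort this? They would need to rival sulfite in amount or react far faster. Wine thiols, mainly glutathione and cysteine, total roughly tens of micromolar, falling to around 1 µM or less after dilution, and are mostly protonated at pH 7.4. Hydrosulfide is far scarcer still. Tartrate, malate and sulfate are poor nucleophiles, and the wine's chloride is trivial beside the saline that the standards also contain. The buffer absorbs most of the added acid, and ethanol stays below about 0.2%. None of these should appreciably mimic or mask the response.

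The straightforward expectation holds: the 30 µL sample will read about twice as high, and the two dilution-corrected estimates should agree within experimental error.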